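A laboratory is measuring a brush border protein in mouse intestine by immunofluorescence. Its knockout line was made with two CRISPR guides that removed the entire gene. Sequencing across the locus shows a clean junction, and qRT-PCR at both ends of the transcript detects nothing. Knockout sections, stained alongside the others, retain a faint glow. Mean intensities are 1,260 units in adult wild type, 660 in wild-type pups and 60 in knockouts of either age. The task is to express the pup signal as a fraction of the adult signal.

A knockout is a suitable blank provided that it makes none of the protein. That condition can fail when an edit merely destroys the start codon or shifts the frame just after it. The transcript may survive and yield protein, probably from a later in-frame ATG, so subtracting the mutant's staining would remove real signal.

Here the entire gene has been removed, the locus has been checked, and the transcript is undetectable. Ribosomes have no message on which to start. The faint glow is therefore background, such as autofluorescence or antibody bound to other molecules, and ordinary subtraction is correct.

Use unsaturated images of matching regions, acquired with identical settings. Subtract the age-matched knockout mean from each wild-type mean, and then divide:

Relative signal = (660 − 60)/(1,260 − 60) = 0.50.

The pups have half the specific staining of the adults. When estimating the uncertainty, treat each animal as one replicate, since sections from the same mouse are not independent. No additional knockout line is needed.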